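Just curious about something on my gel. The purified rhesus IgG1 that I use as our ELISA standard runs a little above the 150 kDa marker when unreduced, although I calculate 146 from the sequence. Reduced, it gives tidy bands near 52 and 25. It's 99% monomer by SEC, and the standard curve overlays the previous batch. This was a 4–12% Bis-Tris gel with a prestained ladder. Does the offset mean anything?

No, that offset is normal, and your standard sounds fine. Intact IgG commonly runs at or somewhat above the 150 kDa marker on a nonreducing gel.

Part of the difference is real mass. Your sequence calculation leaves out the two Fc glycans, which add about 3 kDa and bring the molecule to roughly 149 kDa. The rest comes from the gel. With its disulfides intact, IgG doesn't unfold or bind SDS like the linear proteins used for calibration, so its migration is only a rough guide to size. Prestained markers are approximate too, and their apparent weights shift with the buffer system, so use the manufacturer's Bis-Tris values for MOPS or MES when labeling the image.

Your other results are more informative. Bands near 52 and 25 kDa are what you'd expect from a glycosylated heavy chain and a light chain, the SEC shows essentially no aggregate, and the overlapping curves show that it behaves like the previous batch in the assay you need it for. Keep using it as you are.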